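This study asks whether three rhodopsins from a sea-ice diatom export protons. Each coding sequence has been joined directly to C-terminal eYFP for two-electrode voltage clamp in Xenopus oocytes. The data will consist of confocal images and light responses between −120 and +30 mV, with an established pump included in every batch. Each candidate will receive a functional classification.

No candidate will be classified as inactive from its direct fusion, however bright the membrane. C-terminal tags, including short epitopes, can eliminate photocurrent from a functional pump.

A silent fusion will be recorded as undetermined and retested within a single batch against two constructs:

1. The untagged candidate will retain its native C terminus.
2. A delivery construct will contain, in order, rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, the candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.

Both are required because untagged protein may reach the surface poorly. Recovery upon tag removal alone will implicate the tag. Silence throughout will prompt an independent assay of untagged protein. Support for this design comes from essentially one protein, so its benefit will be assessed for each candidate.

Any responding construct will qualify as an outward proton pump if its current survives sodium and chloride replacement and weakens, without reversing, at negative voltages and acidic external pH.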